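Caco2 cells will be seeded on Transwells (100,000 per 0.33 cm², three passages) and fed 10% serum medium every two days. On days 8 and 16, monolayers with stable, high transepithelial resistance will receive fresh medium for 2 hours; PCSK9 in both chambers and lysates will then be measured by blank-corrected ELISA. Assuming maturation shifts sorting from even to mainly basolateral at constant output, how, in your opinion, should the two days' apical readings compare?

The apical reading depends on total PCSK9 output over the two hours, the fraction sent apically and the volume collecting it. Fresh medium resets accumulation, blank correction removes any contribution from serum, and output is assumed constant. With the same apical volume on both days, the reading should therefore follow the apical fraction.

Leakage from dead cells could interfere, particularly because shed cells end up in the upper chamber. To hide a fall from 50% to 20% of output, however, extra leakage on day 16 would have to supply 30% of a two-hour secretion. If cells hold roughly one to a few hours' worth of PCSK9, something like a tenth or more of the monolayer would need to lyse during collection. That is hard to reconcile with stable, high resistance, and material released earlier leaves with the old medium.

Mixing between chambers could also blur the difference, but it would require a substantial share of a protein of roughly 75 kDa to cross in two hours. Tight monolayers typically pass well under 1% of such a molecule in that time, so this is negligible.

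The unequal chamber volumes matter only when the two sides are compared. Inserts of this size usually hold about 0.1 to 0.2 mL above and 0.6 mL below, so even sorting gives an apical concentration three to six times the basolateral one. That factor cancels when apical is compared with apical.

The day 16 apical reading should be clearly lower than the day 8 reading, in the ratio of the new apical share to 50%. A shift to 75% basolateral would halve it, and a shift to 90% would leave a fifth. The missing amount should appear basolaterally, with concentration times volume, summed over both chambers, staying about the same.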